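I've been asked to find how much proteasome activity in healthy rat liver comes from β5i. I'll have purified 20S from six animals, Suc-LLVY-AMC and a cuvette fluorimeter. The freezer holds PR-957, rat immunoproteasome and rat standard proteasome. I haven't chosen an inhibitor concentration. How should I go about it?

My only positive reference is one member of a family. An input just sufficient for one member can leave others looking unresponsive. I remember that small pressure gradients inhibit pumping in short lymph vessel segments but seldom in long ones, probably for lack of shear.

A dose just sufficient for immunoproteasome might similarly leave some liver β5i running, and I'd book it as standard activity. Among human subtypes, on limited evidence, the β1–β2–β5i intermediate takes the most PR-957 of the β5i forms. I can only suspect that rats are alike.

I'll make that intermediate in rat cells overexpressing β5i, confirm that β5 is gone, and titrate it with both references from 10 nM to 10 µM. My working dose must block it fully and spare standard proteasome.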